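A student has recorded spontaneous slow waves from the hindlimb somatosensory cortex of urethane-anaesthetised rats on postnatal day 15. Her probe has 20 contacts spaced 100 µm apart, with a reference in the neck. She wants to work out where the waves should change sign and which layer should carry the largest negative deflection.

Current entering neurons makes nearby tissue negative, while its return elsewhere makes tissue positive. The reversal therefore depends on which synapses dominate.

Adults have strong middle-layer sinks, giving a reversal near 400 µm and peak negativity in layer V. At day 15, layer thickness is already similar, but those sinks are immature. A layer VI generator dominates, with return currents above it.

It follows that she should expect peak negativity in layer VI and a deeper, gradual reversal, around 750–900 µm in layers IV–V. Scaling adult depths down moves the wrong way. She should locate the 0.5–3 Hz power trough and confirm opposite signs across it.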